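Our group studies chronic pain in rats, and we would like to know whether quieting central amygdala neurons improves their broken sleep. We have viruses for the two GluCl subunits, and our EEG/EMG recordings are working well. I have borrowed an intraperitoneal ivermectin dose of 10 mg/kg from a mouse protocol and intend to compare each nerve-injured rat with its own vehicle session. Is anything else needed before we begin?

You need to establish a dose in rats first. In mice, 10 mg/kg can promote waking and suppress NREM and REM sleep without any functional channel. If rats respond similarly, the drug could hide the improvement you are seeking, and vehicle sessions would not tell you.

The mouse window appears tight, with 5 mg/kg usable and 2.5 mg/kg apparently too weak. Even that rests on little evidence, and it cannot be assumed for rats.

Prepare rats with the same surgery but only the β subunit. Record a baseline day and at least two days after each candidate dose, treating 5 mg/kg as a provisional start. Accept a dose only if no state shifts and the confidence intervals exclude changes comparable to your hoped-for benefit. Include nerve-injured controls, because injury might change the drug response. Confirm second-day silencing in two-subunit rats by electrophysiology.

Then give both groups vehicle followed by ivermectin at matching circadian times, recording four days each. For every light and dark phase, subtract the controls' change from the two-subunit change and test the group × treatment interaction.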